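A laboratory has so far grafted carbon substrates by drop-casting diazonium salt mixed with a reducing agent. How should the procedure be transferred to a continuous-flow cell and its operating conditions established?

Keep the existing chemistry, but feed the diazonium salt and reducing agent separately and mix them immediately before the substrate. A premixed syringe would change composition throughout the run.

1. Establish a benchmark from three drop-cast samples, using AFM thickness and either Raman or electrochemical blocking.
2. Prepare fresh feeds at twice the final concentrations for 1:1 mixing, typically giving 1 to 5 mM diazonium in the cell. Keep that feed cold, dark and mildly acidic.
3. Connect a T junction and short mixer to a solvent-compatible cell with an upward outlet for nitrogen. Check sealing and mixing with dye.
4. Start at around 20 µL/min total for a cell of a few microlitres, using the drop-casting exposure time. Calculate the delay after mixing as tubing and mixer volume divided by flow, aiming initially for 5 to 30 seconds.
5. Test half and double that flow, then vary exposure time, and finally concentration. Heavier grafting near the inlet calls for faster flow, while heavier grafting downstream suggests slow activation or incomplete mixing. If your reductant is iodide, also test residence times from about 0.1 to 1 second, using a smaller mixer and cell. Thickness can peak at an intermediate flow, probably because iodine accumulates at slow flow and traps the radicals.
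6. End each run with ten system volumes of solvent, followed by the usual wash.
7. Confirm the chosen conditions on three separate days, including a control without reductant.

If bubbles or precipitate persist, lower the concentrations. If the reaction is too slow for continuous flow, fill, pause and refill instead, which also saves reagent.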